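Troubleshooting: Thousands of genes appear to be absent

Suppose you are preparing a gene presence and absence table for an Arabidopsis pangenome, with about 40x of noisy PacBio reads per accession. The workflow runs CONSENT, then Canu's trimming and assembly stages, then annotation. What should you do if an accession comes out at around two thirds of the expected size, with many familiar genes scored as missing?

Assemblies like this arise when CONSENT replaces Canu's own correction stage. In Arabidopsis, that substitution drops about a third of the sequence and cuts NGA50 more than tenfold, so genes can be scored absent simply because they were never assembled.

Before tuning anything, rerun Canu from the raw reads with its correction enabled. This brings back the full length and the contiguity. Rebuild every accession processed this way, because even one of normal size can be badly fragmented. Then annotate the new contigs and regenerate the table from them.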